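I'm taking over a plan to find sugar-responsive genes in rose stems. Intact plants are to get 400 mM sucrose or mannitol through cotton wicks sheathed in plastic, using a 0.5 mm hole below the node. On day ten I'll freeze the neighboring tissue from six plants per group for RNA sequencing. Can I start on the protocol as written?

The treatment is defined by what goes into the tube, yet between tube and tissue lies a length of fiber soaked in strong solution. In any arrangement like that, water loss can push the liquid past saturation and leave part of the dose sitting outside the target.

For me, that would mean sucrose on the cotton and a weaker stimulus in the stem. I'd get a shortened gene list and might label responsive genes as insensitive, with nothing in the reads to tell me why.

I wouldn't have guessed that 400 mM was enough, especially under plastic. But in rose feeding, crystals form from 300 mM even on guarded wicks, probably from residual evaporation. How much delivery falls is unknown, so I can't correct for it.

I'll change the route before starting and leave the dose at 137 g/L. At each target node I'll strip the leaf to its two basal leaflets and immediately dip the freshly cut rachis, its central stalk, into a 1.5 mL tube of solution. The mannitol plants get identical handling. I'm adding refills to keep the tips under, and a 0.5 cm recut with prompt reimmersion on day seven.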